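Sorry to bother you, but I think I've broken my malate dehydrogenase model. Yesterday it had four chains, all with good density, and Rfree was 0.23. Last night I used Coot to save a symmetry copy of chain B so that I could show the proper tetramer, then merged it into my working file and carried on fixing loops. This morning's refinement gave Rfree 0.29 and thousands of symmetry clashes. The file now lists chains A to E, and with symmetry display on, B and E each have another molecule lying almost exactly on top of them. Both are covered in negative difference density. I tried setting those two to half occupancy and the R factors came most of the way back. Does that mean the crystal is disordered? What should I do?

No, this isn't disorder. Chain E duplicates a molecule that symmetry already generates from B, so refinement counts it twice. That explains the clashes and negative density, and halving both occupancies merely restored the right total.

- Copy any loop fixes made only in E back to B, superposing E onto B first.
- Delete E and any waters or ligands copied with it.
- Reset B to full occupancy, preserving genuine alternate conformations.
- Refine with the same free reflections. Rfree should return to about 0.23.

If it stays high, go back to yesterday's model and transfer your rebuilt loops, since the clashes may have distorted the coordinates and B factors. For figures, keep the tetramer in a separate file, generated with PISA or PyMOL's symexp.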